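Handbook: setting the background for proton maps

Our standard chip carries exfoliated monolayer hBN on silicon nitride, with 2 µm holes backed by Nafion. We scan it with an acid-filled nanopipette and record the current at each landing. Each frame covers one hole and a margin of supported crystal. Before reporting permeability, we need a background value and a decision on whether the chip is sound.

1. Image the coated chip by atomic force microscopy, including adjacent holes. Protons that cross the crystal can travel beneath a wrinkle to Nafion, probably through trapped water.
2. Overlay the currents and trace active ridges. A ridge reaching any hole can carry real current over intact nitride. Evidence for this is limited, so check each chip.
3. Take the background from flat supported crystal away from wrinkles and rims, because averaging the whole margin can inflate it.
4. Investigate leakage where supported activity lacks a connection, since wrinkle transport cannot explain it.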